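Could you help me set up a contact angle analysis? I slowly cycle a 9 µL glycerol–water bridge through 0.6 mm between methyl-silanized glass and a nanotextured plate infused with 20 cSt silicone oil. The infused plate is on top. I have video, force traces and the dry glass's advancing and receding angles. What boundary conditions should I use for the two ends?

Measure the glass's boundary condition in place. Oil crossing the bridge can leave a pinning ridge there, so both dry angles and assumed lubrication may badly understate the range. Expect roughly double the dry span and no plateaus, with nearly all sliding at the infused end.

1. Inflate and deflate a sessile drop on the glass before and after oil arrives. Widening indicates pinning. Estimate the oil's contact angle as well.
2. Plot angle and radius against height for each end, and verify transfer with dyed oil. Your orientation probably assists it.
3. Obtain the cloaked tension γ from a pendant drop.
4. Model small ridges at both plates, solving γ cos θ = γog cos θog − γod cos θod for θod at each height. Here θ is the apparent angle, og is oil–gas and od is oil–drop. Take oil angles through the oil, and don't zero them on glass.
5. Test F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂) against your traces, with that plate's contact radius and signed curvature radii.

The ridge is inferred rather than directly seen, so keep those controls.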